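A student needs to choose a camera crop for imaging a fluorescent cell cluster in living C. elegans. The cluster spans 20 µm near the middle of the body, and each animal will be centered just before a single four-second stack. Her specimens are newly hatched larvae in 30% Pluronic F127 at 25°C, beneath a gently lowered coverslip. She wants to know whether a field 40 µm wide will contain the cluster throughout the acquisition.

A stack is recorded one plane at a time, so the field must contain the target wherever it goes during that interval. If a centered target has width L and moves at most d in either direction, the required field width is W = L + 2d. Her crop therefore allows d = (40 − 20) / 2 = 10 µm.

The actual value of d depends on whether the animal can overcome the gel's resistance. An adult can, and might cover around 100 µm in four seconds. Holding one requires added friction from the glass, obtained by compressing it to roughly half its diameter with 30 µm spacers. Newly hatched larvae, however, are held by the gel itself. The crawling contribution drops out, leaving perhaps a few microns of internal movement. Allowing 3 µm for this gives W = 26 µm, comfortably inside her field.

She can therefore proceed with the ordinary preparation.

1. She makes up 30% w/v F127 in cold water, without beads, and holds it at 4°C so that it stays liquid.
2. She places roughly ten larvae in a 10 µL drop of buffer on a slide.
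3. She rings the drop with cold F127 and coats a coverslip, working within two minutes because gelling begins near 12°C.
4. She sets the coverslip down gel first, spreads the gel gently, and lets it firm up at room temperature.
5. She centers each cluster and takes its stack, keeping the whole session to ten minutes or less.
6. She removes the coverslip, frees the larvae with buffer, and plates them, comparing their behavior with that of unmounted animals.

The allowance for d is an assumption, and findings with this gel vary from one laboratory to another. She can test it by locating the cluster in several larvae at four-second intervals. Provided the shifts stay below 10 µm, the 40 µm crop is sufficient.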